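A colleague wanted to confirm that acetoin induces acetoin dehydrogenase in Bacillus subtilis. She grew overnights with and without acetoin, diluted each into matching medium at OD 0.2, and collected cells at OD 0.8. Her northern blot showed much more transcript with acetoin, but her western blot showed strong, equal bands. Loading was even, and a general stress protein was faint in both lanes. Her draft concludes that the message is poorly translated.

The conclusion is premature, and the clue is the strong control band. Cells with little transcript may have obtained that protein earlier. After two doublings, a quarter of their biomass still dates from the overnight.

Bacillus can make acetoin from sugar and consume it once the sugar is gone. Her untreated overnight could therefore have induced the enzyme, perhaps beyond a treated culture that had already used up its supply. Matching the media cannot prevent this, and a faint stress marker says little about a separately regulated catabolic enzyme.

She should blot both overnights beside a steadily growing untreated culture, within the linear range. Calling their relative levels T (treated) and C (control), a stable enzyme should show a harvest ratio of (0.25T + 0.75r) / (0.25C + 0.75), where r is the transcript ratio, taken as constant. She should also repeat after at least log2[(C − 1)/0.1] exponential doublings, which brings the control's excess below 10%.

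Inheritance remains unproven, but it predicts that the bands will then differ. If they stay equal, she has grounds to investigate translation or degradation.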